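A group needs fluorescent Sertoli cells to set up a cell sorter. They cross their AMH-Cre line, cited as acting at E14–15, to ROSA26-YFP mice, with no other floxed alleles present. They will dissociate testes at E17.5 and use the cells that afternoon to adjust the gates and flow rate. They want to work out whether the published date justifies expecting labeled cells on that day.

Most people would compare the collection day with the cited date, and here that works. Excision precedes detectable YFP, and detection requires someone to sample, so onset ≤ published date. This misleads when earlier stages are assumed negative: labeling can be essentially complete by E12.5, so documenting onset requires earlier embryos. This group needs only onset < E17.5. Since excision is permanent and inherited, onset ≤ E15 suffices. Collect at E17.5 as planned. Labs report mixed timing, so check fluorescence against a Cre-negative littermate when setting the gates.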